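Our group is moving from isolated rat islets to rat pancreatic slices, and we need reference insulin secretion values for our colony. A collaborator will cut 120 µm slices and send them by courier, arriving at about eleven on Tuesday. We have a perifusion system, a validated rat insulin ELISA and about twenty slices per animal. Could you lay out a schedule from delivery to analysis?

The usual approach is to unpack, wash and perifuse at once, but this risks understating your animals' function. In human slices, cutting and probably transport temporarily weaken the glucose response, and several hours in buffer do not appear to bring it back. Plan your reference run for Wednesday, after about 24 hours of culture counted from delivery.

1. Beforehand, coat 35 mm gas-permeable, perfluorocarbon-based dishes with collagen and fibronectin. Slices submerged in transwells can become short of oxygen overnight.
2. Prepare BrainPhys with 5.5 mM final glucose, 2% insulin-free B27, GlutaMAX, glutamate, HEPES and antimicrobials. Limit self-digestion with 100 µg/mL soybean trypsin inhibitor and 10 µg/mL each of aprotinin and chymostatin.
3. On delivery, put up to three slices in 1 mL per dish. Keep them humidified at 30 °C in atmospheric oxygen, replacing the medium every 8–12 hours.
4. At eleven on Wednesday, transfer them to Krebs buffer with 3 mM glucose and shake at 37 °C for 60–90 minutes.
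5. Place three or four in each chamber and pass the same warm buffer through at 100 µL/min for 90 minutes.
6. Take one-minute fractions during 3 mM glucose, 16.7 mM glucose, a return to low glucose, and finally 30 mM KCl.
7. Divide the insulin in each fraction by the basal mean, and integrate that curve over the glucose step. Look for a steady baseline and distinct responses to both stimuli. Examine absolute output as well, since leakage reduces the index.

This schedule is borrowed from a small amount of human work. Recovery after transport is inferred, and neither the timing nor the medium is established as best for rats. For your first few animals, ask for the slices to be packed in cutting order, and run alternate ones on Tuesday and Wednesday. Comparing them within each rat will show whether the rest helps.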